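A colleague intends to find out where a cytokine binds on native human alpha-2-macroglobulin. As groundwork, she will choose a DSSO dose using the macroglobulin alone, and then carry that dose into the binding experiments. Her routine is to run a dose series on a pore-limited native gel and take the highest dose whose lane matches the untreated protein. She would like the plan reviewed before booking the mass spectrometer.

Her routine could rule out a workable dose and leave her with too few cross-links to locate the binding site. Native A2M treated with DSSO partly splits into dimers on this type of gel, while still eluting as a tetramer in size-exclusion chromatography (SEC). A changed lane alone does not disqualify a dose.

I recommend including 420 µM DSSO with 0.42 µM A2M, a workable combination, and running candidate reactions on Sephacryl S-300 HR alongside a solvent-only control of equal concentration. She should lower the dose if the treated tetramer is mostly lost while the control survives. If both dissociate, the preparation or column conditions need fixing first.

The comparison establishes recoverability and leaves open whether any dimers exist before electrophoresis. Behaviour at other doses or with cytokine bound is not established, so she should repeat the comparison on the final mixture.

I would approve the plan with that change. She should select a dose that returns enough intact complex and digest the peak without its shoulders.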